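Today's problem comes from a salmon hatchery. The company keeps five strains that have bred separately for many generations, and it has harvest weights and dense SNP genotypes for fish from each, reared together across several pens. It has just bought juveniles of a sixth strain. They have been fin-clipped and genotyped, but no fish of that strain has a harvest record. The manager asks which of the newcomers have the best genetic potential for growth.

Data like these arise when isolation, drift and selection push allele frequencies apart. The strains come to differ in weight partly through alleles that also vary among our newcomers, so strain differences can carry useful information.

Your association mapping course taught you to correct for such structure, and for testing loci you still must. Here, however, a fixed strain factor usually takes several hundredths off the correlation between prediction and phenotype, even within the new strain, plausibly because it discards that information. Fixed principal components often change little, but occasionally cost a few tenths. Their slopes are unshrunk, and an axis that barely varies in training may vary widely in the newcomers.

So proceed as follows. First, adjust weights for design effects such as pen, preserving genetic differences among strains.

Second, build one genomic relationship matrix, G, for all six strains. Fit y = μ + u + e, where y is adjusted weight, e is the residual, and the genetic values u have variance Gσ². This is genomic BLUP with only the intercept fixed. Rank the juveniles on predicted u.

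Third, test any rival model by removing one whole recorded strain, training on the other four, and correlating predictions with weights inside the omitted strain. Repeat for all five. Look at both the average and the worst loss, and switch only for consistent gains. Random folds cannot settle this, because they leave each strain represented in training, where the models tend to tie.

Fourth, subtract the leading components' contribution from G and inspect what remains. If few relationships connect the newcomers to the recorded fish, trust the ranking less.

Evidence from different laboratories is mixed, and weakly separated strains may suffer smaller penalties. Run that third step on your own fish before you advise the manager.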